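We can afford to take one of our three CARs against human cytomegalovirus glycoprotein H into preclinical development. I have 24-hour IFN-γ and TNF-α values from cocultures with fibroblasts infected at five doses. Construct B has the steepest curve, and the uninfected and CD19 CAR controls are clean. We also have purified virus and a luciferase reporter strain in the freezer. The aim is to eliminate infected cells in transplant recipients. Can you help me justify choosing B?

Glycoprotein H is part of the virion envelope, so your highest-dose wells probably contain the most free antigen as well as the most infected cells. Virions can activate a CAR directly, and your controls would be clean either way. B might simply respond best to particles. Whether your constructs do this is unknown, so check before ranking them.

1. Leave out the fibroblasts. This is the most important experiment. Give 50,000 T cells either no virus or purified virions at 0.5–8 infectious units per cell. Include all three constructs, the CD19 CAR and non-transduced cells, with anti-CD3/CD28 as the positive control. Read cytokines at 24 hours. Responses restricted to the antiviral CARs indicate particle recognition.

2. Run qPCR on infected-culture supernatants at every dose. Compare cocultures with virion-only wells at equal genome counts. Similar cytokine output means particles could account for the curve. Avoid subtraction, since the stimuli need not be additive.

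3. Stain unpermeabilised fibroblasts over several days and schedule cocultures for when surface antigen is plentiful. Permeabilised staining also counts protein the CAR cannot reach.

4. Measure lysis with your reporter strain, provided its luciferase is not secreted. After six hours of coculture, divide supernatant luciferase by that from infected wells without T cells. A ratio above the non-transduced control indicates recent lysis. Use virus-free cells displaying glycoprotein H to confirm separately that cell-bound antigen triggers each CAR.

5. Transfer cell-free coculture medium onto other infected fibroblasts, with and without cytokine-neutralising antibodies. Cytokines can lower viral load substantially, so a reduction alone does not demonstrate killing.

6. Infect CD19-expressing fibroblasts across your doses and add the CD19 CAR. Falling IFN-γ suggests that infection suppresses T cells. Virion stimulation might hide this in your antiviral curves, although that explanation is unproven.

Advance the construct with the best specific lysis of surface-positive infected cells, whether or not it is B.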